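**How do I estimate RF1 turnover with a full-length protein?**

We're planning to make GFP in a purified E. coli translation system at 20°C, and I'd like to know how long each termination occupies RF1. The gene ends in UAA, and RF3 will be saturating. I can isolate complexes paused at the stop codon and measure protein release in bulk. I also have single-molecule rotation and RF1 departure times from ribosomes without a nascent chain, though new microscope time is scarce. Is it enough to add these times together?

Check the sum against bulk turnover before using it. Ribosomes releasing very short peptides at 20°C wait about 30 s between first binding RF1 and rotating, even with saturating RF3. Release doesn't explain this, and ribosomes that have already terminated skip it, so your sum would be blind to such a delay. A 13-residue peptide roughly halves the wait, but it hasn't been established whether a complete protein shows one.

1. Determine how much of your RF1 is active, since counting inactive protein inflates the apparent cycle time.
2. Measure single-round GFP release with RF1 in excess over complexes.
3. With the same reagents, set up a fiftyfold excess of complexes over active RF1, include saturating RF3 and GTP, and measure the initial release rate. Keep both assays at 20°C. The short-peptide delay is only about a second at 30°C, so a warmer test could mislead you.
4. Calculate cycle time = amount of active RF1 / initial release rate. Picomoles divided by picomoles per second gives seconds.
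5. Look at single-round release first. If that is itself slow, check RF1 activity and methylation. For scale, short peptides come off in about half a second.
6. Compare the cycle time with release plus the later steps, for which about 2 s is the benchmark at 20°C. If release and cycling are both fast, treat the correction as small and keep your sum.
7. If the cycle is far longer, book the microscope. Deliver labeled RF1 to FRET-labeled ribosomes still carrying their nascent protein, and time rotation from the first binding only. Record for six minutes at 10 frames per second, with long-lasting dyes that are spectrally clear of GFP. Use that interval in place of your release and rotation terms, and then add RF1 departure.

If you can't make enough complexes for the bulk comparison, go directly to timing first bindings.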